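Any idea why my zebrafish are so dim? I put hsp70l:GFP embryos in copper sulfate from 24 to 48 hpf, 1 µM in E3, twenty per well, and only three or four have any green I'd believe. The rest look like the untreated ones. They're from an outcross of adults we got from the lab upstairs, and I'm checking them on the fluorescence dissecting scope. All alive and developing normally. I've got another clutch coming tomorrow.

Most likely 1 µM copper is too mild, especially through the chorion. Also, if the transgenic parent was hemizygous, only half your embryos carry the reporter.

Today, heat shock some untreated siblings at 38°C for an hour and look four hours later. About half or more glowing brightly points to the copper dose. Few or faint ones suggest silencing or mixed parents, so try another pair.

Tomorrow's clutch can be dechorionated at 24 hpf and given 0, 1, 2.5, 5 and 10 µM, dropping doses that cause deaths or deformities. If they stay dim, expose at 72 to 96 hpf, when larvae are more sensitive.

Check the olfactory pits and neuromasts at high magnification, since induction can be local. Don't score the lens, which expresses without stress.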